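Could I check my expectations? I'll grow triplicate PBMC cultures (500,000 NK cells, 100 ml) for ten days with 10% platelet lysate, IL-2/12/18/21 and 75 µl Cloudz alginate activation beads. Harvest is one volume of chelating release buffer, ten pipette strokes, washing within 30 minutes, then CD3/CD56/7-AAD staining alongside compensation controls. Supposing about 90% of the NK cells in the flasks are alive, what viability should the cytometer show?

The detail that catches my eye is the alginate, because leftover bead fragments could be counted as events, and dissolving them means exposing your cells to a chelator. Would either move the number? The gel is held together by crosslinking cations, and the release buffer strips those out. With only 75 µl of beads in 100 ml and a full volume of buffer, they should dissolve readily. Washing, scatter gating and selecting CD3-negative, CD56-positive events will then exclude nearly all of any residue. As for the cells, lymphocytes routinely sit in EDTA-containing buffers for longer than 30 minutes without their membranes becoming leaky, which is what 7-AAD reports. Ten pipette strokes is mild handling too, and your compensation controls take care of spillover into the 7-AAD channel.

So I'd expect the cytometer to show about 90% viability, with roughly 10% of the NK gate staining with 7-AAD and the triplicates probably within a few percentage points of each other.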